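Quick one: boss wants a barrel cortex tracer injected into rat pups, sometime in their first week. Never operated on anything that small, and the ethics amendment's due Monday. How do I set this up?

I'd inject at P5 to P7 under isoflurane, using a glass pipette and a stereotaxic frame with a neonatal adaptor. Barrels have formed by then and the pups are sturdier. Ask your boss today which direction the tracing should go and at what age you'll collect, since those decide the tracer.

For retrograde labelling, use 0.5 to 1% fluorescent cholera toxin B with 2 to 4 days' survival. For anterograde, use 10% BDA (10 kDa) and allow up to a week. Retrobeads give tighter sites, while AAV suits collection two or more weeks later.

Induce with 3 to 4% isoflurane and maintain at about 1.5 to 2.5% on a 37°C pad, checking toe pinch and breathing. Hypothermia is an alternative for the first few days, but suits older pups poorly. Agree analgesia and a weight-based local anaesthetic dose with the vet, as overdosing is easy.

Make a small scalp incision and open the skull with a 30G needle. Start roughly 1 to 2 mm behind bregma, 3.5 to 4 mm lateral and 0.4 to 0.7 mm deep, and confirm these with dye in age-matched cadavers first. Deliver 50 to 100 nL over two minutes through a 20 to 30 µm tip, wait a few minutes, then withdraw and close with tissue glue. Return pups warm, wriggling, free of blood and rubbed in home bedding. Check for milk within a few hours and weigh daily.

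For Monday, request P2 to P7, both tracer types and both anaesthetics, so you won't need another amendment. Include analgesia, paw tattooing, survival times, perfusion under terminal anaesthesia, dams, a pilot litter and about 20% extra for misses and losses. List rejection and cannibalism as risks, with failure to feed, weight loss and wound breakdown as endpoints. Name someone experienced in neonatal surgery to train you, and send the vet your draft now.

Cytochrome oxidase or VGLUT2 staining of flattened cortex will confirm you hit the barrels.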